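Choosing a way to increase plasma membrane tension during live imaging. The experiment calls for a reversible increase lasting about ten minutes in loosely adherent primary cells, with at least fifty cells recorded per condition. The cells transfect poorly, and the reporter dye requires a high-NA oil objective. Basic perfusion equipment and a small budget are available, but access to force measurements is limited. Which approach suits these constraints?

Use hypotonic shock by gentle perfusion, provided it raises tension in your cells. It is cheap, reversible, needs no transfection and treats the whole field at once. However, highly folded cells such as neutrophils can swell with no lasting tension rise, probably by unfolding spare membrane. This varies, so spend your limited force access on before/after tethers.

Attach the cells to poly-L-lysine-coated #1.5 glass. Record a baseline, switch from about 300 to 200 mOsm for ten minutes, then switch back. Make both solutions from the same reduced-salt buffer, adding 100 mM mannitol for baseline, and keep calcium and dye constant. Perfuse at roughly 0.5 mL/min in an open chamber, include an isotonic switch control, and collect fifty cells across at least three preparations.

Volume regulation can relax tension within minutes, so pilot the time course and lower osmolarity stepwise if the rise is absent or fades, checking that cells stay intact. Swelling also dilutes the cytoplasm. If that confounds your readout, or force stays flat, try an agarose overlay, which suits oil objectives but is harder to reverse.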